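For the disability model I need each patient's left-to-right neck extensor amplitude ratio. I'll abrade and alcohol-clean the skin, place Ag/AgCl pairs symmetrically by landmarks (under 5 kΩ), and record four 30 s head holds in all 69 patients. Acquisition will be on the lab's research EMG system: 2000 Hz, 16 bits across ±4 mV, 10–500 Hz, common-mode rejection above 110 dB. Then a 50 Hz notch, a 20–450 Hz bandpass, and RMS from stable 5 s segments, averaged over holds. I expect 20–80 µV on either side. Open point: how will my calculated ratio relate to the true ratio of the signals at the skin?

If I imagine the ratio coming out wrong despite good impedances and stable traces, I first suspect something added to both channels. Background noise adds to RMS in quadrature, inflating the weaker side more and pulling the ratio towards one. Your digitiser steps are about 0.12 µV, so quantisation is negligible, and ±4 mV leaves ample headroom. With roughly 1–2 µV of electrode and amplifier noise, a 20 µV signal reads at most about 20.1 µV, and an extreme true ratio of 4 becomes about 3.98. A 5% error would need nearly 7 µV of background, which is unlikely with this preparation and mains rejection.

Next I think about the heartbeat, which an impedance check cannot see and which may reach the two sides unequally. It would likewise need to contribute roughly 6–7 µV RMS to the weakest signal after filtering. Closely spaced pairs on the back of the neck pick up relatively little ECG, and the 20 Hz high-pass removes much of that, so I'd expect a small residual.

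Finally, I wonder whether the recording chain could scale the sides differently. The notch and bandpass do remove some real muscle power, but an equal fractional loss cancels in the ratio. To shift it by 5%, the retained power fractions would have to differ by about 10%, which is unlikely for paired muscles with broadly similar spectra. Channel gain mismatch on a research system should be roughly 1% or less.

I therefore expect your calculated ratio to match the true ratio at the skin closely, typically within a few percent, with a negligible pull towards one in the most asymmetric patients. Tissue thickness and electrode position affect how muscle activity reaches the skin, but they are already part of the quantity you asked about. I'd use the ratio as planned.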